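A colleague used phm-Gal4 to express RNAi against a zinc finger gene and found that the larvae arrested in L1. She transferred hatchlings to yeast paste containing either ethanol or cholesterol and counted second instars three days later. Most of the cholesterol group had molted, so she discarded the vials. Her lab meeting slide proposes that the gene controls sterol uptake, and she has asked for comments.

The experiment ended too soon to support that proposal. RNAi leaves residual activity, and added substrate can buy one molt even with many enzymes reduced. She should repeat it with 7-dehydrocholesterol, later intermediates and ecdysone included, staging larvae on day 5 at 25°C. The useful quantity is (precursor − ethanol)/(ecdysone − ethanol), calculated from L3 fractions. Uptake becomes plausible if cholesterol scores near one and development completes. A sharp increase between neighboring compounds instead marks the last bottleneck, and a gradual increase suggests a pathway-wide reduction, pending expression measurements in ring glands.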